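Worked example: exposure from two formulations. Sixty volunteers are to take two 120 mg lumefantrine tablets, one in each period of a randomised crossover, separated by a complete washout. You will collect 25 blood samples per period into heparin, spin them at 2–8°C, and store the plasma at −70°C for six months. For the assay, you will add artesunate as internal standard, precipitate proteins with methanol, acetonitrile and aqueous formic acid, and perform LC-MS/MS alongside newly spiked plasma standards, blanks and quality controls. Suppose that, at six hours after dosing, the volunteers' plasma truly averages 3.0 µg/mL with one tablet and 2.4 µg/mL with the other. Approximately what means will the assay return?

I first want to know whether anything would make a volunteer's sample respond differently from a newly spiked standard at the same concentration, since losses common to both are calibrated out.

Storage is one such difference, because the study samples spend six months frozen and the standards do not. Fresh quality controls would not reveal a loss. To pull 3.0 down to 2.7 µg/mL, a tenth of the drug would have to disappear. Lumefantrine, however, has no readily hydrolysed group, and in plasma kept dark at −70°C I would expect a loss of a few percent at most. A proportional loss would also leave the ratio between tablets intact.

The internal standard gives me more pause. Artesunate is an ester with a peroxide bridge, so it can hydrolyse in heparinised plasma or react with iron in haemolysed samples. Losing it preferentially from study samples would inflate the results. But it is added only at extraction, so it never experiences the storage, and the organic solvent promptly denatures the esterases. The standards receive the same treatment. An occasional haemolysed tube might read high, but a substantial shift in a mean of sixty would need a widespread problem, which the internal standard peak areas would show.

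Artesunate is also much less lipophilic than lumefantrine, so it will not track recovery or ion suppression perfectly. Still, acidified organic precipitation should release the protein-bound drug from spiked and dosed plasma alike, and plasma standards account for most of the matrix effect. The remaining differences between people should mainly add scatter, and each person contributes to both means.

I therefore expect the assay to return about 3.0 and 2.4 µg/mL, within ordinary analytical error of roughly 5–10%, with the second tablet giving about 80% of the first tablet's six-hour concentration.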